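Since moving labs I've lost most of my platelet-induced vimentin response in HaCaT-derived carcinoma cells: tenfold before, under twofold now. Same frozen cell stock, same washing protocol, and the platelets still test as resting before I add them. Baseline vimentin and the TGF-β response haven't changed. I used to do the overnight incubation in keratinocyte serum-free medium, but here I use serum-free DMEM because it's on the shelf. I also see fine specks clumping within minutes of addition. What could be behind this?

The medium's calcium is the likeliest cause. DMEM contains about 1.8 mM, against roughly 0.1 mM in keratinocyte serum-free medium. That supports aggregation and lets tumor cell tissue factor generate thrombin from residual plasma. Your specks are probably platelets activating and clumping before they reach the cells. Calcium also tightens keratinocyte junctions, and you've lost the EGF and pituitary extract, which may cooperate with platelet signals, although the intact TGF-β response points more towards the platelets.

Split one prep between your old medium, the old medium brought to 1.8 mM calcium, and DMEM, each with untreated and cell-free platelet wells. Look at 5 and 30 minutes, then measure vimentin at 18 to 20 hours. If calcium reproduces both the specks and the weak response, you have your answer. If only DMEM fails, try adding the keratinocyte supplements to it.

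Clumping only on cells suggests thrombin, so try an extra platelet wash or hirudin at about 1 U/mL. Specks in medium without platelets would instead indicate precipitate. Equilibrate DMEM in the incubator beforehand, as it turns alkaline on the bench.

The practical fix is to return to the original medium. To stay with DMEM, try about 2 mM EGTA immediately before the platelets to bind most of the calcium. Your line's optimum may differ, and above about 3 mM induction can vanish, so test 0, 1, 1.5, 2 and 2.5 mM. Pick the best dose that leaves baseline vimentin, the TGF-β response and attachment unchanged.

If the original medium fails too, check the platelet dose on the new lab's counter and test their response to an agonist, since resting platelets can also be unresponsive.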